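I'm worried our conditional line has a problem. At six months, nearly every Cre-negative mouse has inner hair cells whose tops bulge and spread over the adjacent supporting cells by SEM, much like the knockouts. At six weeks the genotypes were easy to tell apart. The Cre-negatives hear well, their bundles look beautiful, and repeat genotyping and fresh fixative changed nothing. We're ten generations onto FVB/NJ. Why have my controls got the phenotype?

Your controls are probably showing normal aging on FVB/NJ. In this background, inner hair cell cuticular plates can enlarge and grow a small knob by about four months, then overhang supporting cells by six. That would explain why nearly all are affected, why the genotypes separated at six weeks, and why hearing and bundles are preserved. Colonies may differ, so it needs confirming, but it doesn't undermine your six-week result.

The deciding experiment is to examine three or four FVB/NJ mice of about six months, unrelated to your line, alongside your Cre-negatives and a couple of young controls. Retired breeders from the supplier save you the wait. Use one ear for SEM and the other for a phalloidin and ZO-1 whole mount, and compare matched cochlear positions blind. If the stock mice have the same enlarged apices by both methods, the background is responsible.

If the stock mice look normal, suspect the floxed allele or a linked variant carried through the backcross. LoxP sites or a retained neo cassette can reduce expression and produce a slow version of the knockout. Compare Cre-negative littermates with two, one and no floxed copies, check expression, and remove any FRT-flanked cassette with Flp. Germline recombination is also worth one PCR on your existing DNA, because Cre-negative pups can inherit a deleted allele that routine genotyping misses. Use primers specific for the deletion, and if it appears, drop those breeders and pass Cre through the other sex.

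Preparation is the least likely cause, given those bundles. If bulging appears only by SEM, perfuse promptly through the windows with the apex opened, since older bone slows fixative entry, and review the drying.

If it is the background, make six weeks your main SEM endpoint and add a three-month group to find when controls begin to change. Measure apical area and score bundles separately in your existing six-month images too, using the mouse as the unit, as the knockouts may still be worse. Surface views may not separate aging from swelling, so compare both genotypes by TEM of radial sections. A normal older plate stays dense and homogeneous even where it overhangs, while a damaged one may be discontinuous or pushed to the cell border. I'd only backcross to CBA/CaJ if SEM at late ages is essential, checking older stock first, and I'd avoid standard C57BL/6J because of its progressive hearing loss.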